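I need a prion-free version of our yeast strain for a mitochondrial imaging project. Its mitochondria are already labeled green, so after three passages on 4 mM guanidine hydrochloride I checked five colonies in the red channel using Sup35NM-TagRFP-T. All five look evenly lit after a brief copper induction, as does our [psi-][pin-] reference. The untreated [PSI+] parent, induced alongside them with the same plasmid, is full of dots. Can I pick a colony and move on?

Judge your five colonies against the parent you induced with them. Its dots show that this construct detects existing aggregates under your conditions, so the even signal supports calling the colonies [psi-]. You can go ahead.

A diffuse red image would be doubtful if it came from Sup35NM-mCherry. That fusion commonly misses [PSI+], apparently because its breakdown products remain fluorescent while staying outside aggregates. You used TagRFP-T, which does reveal foci. It also gets degraded, but its fragments seem to be dark. You have no reason to swap tags or investigate cleavage.

Finish as you normally would. From your existing images, record the share of fluorescent cells with dots for each colony and both references, noting any rings or rods on their own. Choose a colony that matches the negative reference, and make the customary independent check that it lacks SDS-resistant Sup35 on a semi-denaturing agarose gel. Because guanidine can generate petites, also make sure it grows on glycerol before using it for mitochondrial work. Then freeze a culture that has never been induced.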